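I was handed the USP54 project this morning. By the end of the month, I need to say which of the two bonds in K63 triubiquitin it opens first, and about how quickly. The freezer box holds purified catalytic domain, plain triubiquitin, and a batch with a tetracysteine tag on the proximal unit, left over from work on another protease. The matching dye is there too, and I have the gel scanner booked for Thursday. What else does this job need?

That tag is meant for FlAsH, which impairs USP54. I would measure too slow a rate, and topping up the enzyme would only disguise it. I need new chains with one cysteine in the proximal ubiquitin's C-terminal tail, labeled with TAMRA–maleimide.

On Thursday I'll use the plain chains to get a rough rate and settle the enzyme concentration, although they can't tell me the bond. Once the TAMRA chains keep pace with them on a Coomassie gel, I'll read the first fluorescent product. Monoubiquitin means proximal cleavage, and diubiquitin means distal.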